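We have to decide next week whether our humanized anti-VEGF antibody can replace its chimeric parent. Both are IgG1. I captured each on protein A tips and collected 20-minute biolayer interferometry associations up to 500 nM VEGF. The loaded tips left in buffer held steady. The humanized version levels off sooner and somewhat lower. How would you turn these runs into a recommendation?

Most people would subtract the buffer tips and compare fitted constants. However, antigen drives some antibodies off protein A, even when others with identical constant regions stay on. Buffer tips cannot register this, so your earlier plateau might reflect shedding that masks ongoing binding.

Hold both antibodies in 500 nM VEGF for up to two hours, beside equally loaded tips in buffer and an irrelevant protein. A steeper raw decline specific to VEGF signals release, even if it stays above the reference. In that case, immobilize both covalently and base your recommendation on those measurements.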